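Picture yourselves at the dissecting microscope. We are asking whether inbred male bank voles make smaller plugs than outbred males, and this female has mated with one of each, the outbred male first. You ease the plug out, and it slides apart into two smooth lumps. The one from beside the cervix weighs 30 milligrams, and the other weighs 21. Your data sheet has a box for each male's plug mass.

Write "missing" in both boxes. I know that two lumps look like one per male, but the cervical lump can hold material from both. Some of those 30 milligrams may belong to our inbred male, and by giving him only 21 you could invent an inbreeding effect. So note the positions, weights and total, and count this mating among your reported exclusions. Then rest each male for at least a week, give him a female of his own, and weigh that plug. Seminal vesicle mass also serves, once you have shown that it predicts such plugs' weights.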